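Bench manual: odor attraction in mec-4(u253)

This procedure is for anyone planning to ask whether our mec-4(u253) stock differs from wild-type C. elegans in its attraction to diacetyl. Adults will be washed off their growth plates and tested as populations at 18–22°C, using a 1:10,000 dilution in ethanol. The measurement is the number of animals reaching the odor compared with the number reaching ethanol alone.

Let every strain spread out before it meets the odor. This mutant clumps for about 15 minutes after a wash, and the usual practice of presenting odorant immediately starts the assay during that time. A fading gradient could then reduce its score, although clumping may do no more than delay arrival. The schedule below is usable, but has not been shown to give better results than an immediate start.

1. Transfer washed worms to the middle of an unseeded 9 cm plate and take up the excess liquid so that they can crawl. Leave off both odorant and azide, so that nothing attracts or traps them yet.

2. Wait 15 minutes for every strain, including wild type. Unequal waits would mix a handling difference into the genotype comparison.

3. Inspect the plates, because the clumping time is approximate. If clusters persist, first try a longer wait for all strains.

4. Spot 1 µL of diluted diacetyl on one side and 1 µL of ethanol on the other to control for the solvent. Give some extra plates ethanol on both sides to expose any directional bias.

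5. Five minutes later, add 1 µL of 1 M sodium azide to each spot. It holds arriving worms in place by paralyzing them. Azide is toxic, so handle it with gloves.

6. Leave all plates for an equal time, longer than 2 hours, so that the strains have the same chance to reach a spot.

7. Center one stereomicroscope field on each spot and count the paralyzed worms. Using one magnification keeps the scoring areas equal.

8. Work out the index as (odor − control) / (odor + control). Write down the fraction trapped too, since a ratio from few animals cannot be trusted.

An extra comparison is needed only to argue that clumping biases scores or to reinterpret older data. For that purpose, divide each strain's washed batch between immediate and delayed odorant, time azide and scoring identically from odor addition, and compare the strain difference, variability and fraction trapped. For routine work, go straight to the steps above and give every strain its 15 minutes.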